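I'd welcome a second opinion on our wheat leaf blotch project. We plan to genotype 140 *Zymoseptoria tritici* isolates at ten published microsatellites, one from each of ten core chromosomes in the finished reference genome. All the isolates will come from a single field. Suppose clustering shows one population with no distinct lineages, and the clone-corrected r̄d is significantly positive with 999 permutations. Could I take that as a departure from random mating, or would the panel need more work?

Your ten markers lie on ten different chromosomes, and that lets you read the test in the ordinary way.

The concern with a borrowed fungal panel is that two separately named markers can turn out to cover the same stretch of DNA. They are then tightly linked, and including both is likely to inflate r̄d and suggest clonality where there is none. When positions are unknown, I ask people to map their markers and, if any overlap, to try one from each group. Your finished reference has already answered that question. There are no groups to thin, and discarding markers would only sacrifice information.

Here is how I would complete the analysis:

1. Assign multilocus genotypes using the entire panel. Record the number of isolates and the number of distinct genotypes.
2. Reduce each genotype to one representative, so that repeated sampling of a clone does not drive the association.
3. Calculate r̄d on those representatives and compare it with 999 permutations, for example with `ia(corrected, sample = 999)` in poppr.
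4. Present the clustering alongside the test. Pooled lineages can create association among unlinked markers, but in the case you describe there is no sign of them.
5. List each marker's chromosome in your methods, so that readers can see that the assumption of unlinked loci is met.

Give the value of r̄d as well as its P value. A significant departure doesn't mean that sex is absent, since a fungus can combine sexual and asexual reproduction.

If you get the result you describe, keep all ten markers and conclude that this field population departs from random mating, in a way consistent with some clonal reproduction.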